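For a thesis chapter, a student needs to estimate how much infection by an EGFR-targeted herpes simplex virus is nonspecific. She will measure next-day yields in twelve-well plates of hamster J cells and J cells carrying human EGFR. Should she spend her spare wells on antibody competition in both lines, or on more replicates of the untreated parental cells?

Most people would add parental replicates, reasoning that cells without human EGFR show only nonspecific infection. But consider where their progeny virus can come from:

Parental entry = entry through a recognized host molecule + nonspecific entry.

Engineered cells add a third term for human EGFR. Replicates sharpen the total without separating its terms, and here the first term matters. Parental J cells give roughly 1% of the engineered yield, probably through hamster EGFR, and cetuximab cuts that to background.

Separating the terms requires switching off recognition. Give each line no antibody, cetuximab, or equal isotype antibody, using 83 µg/mL for 1 hour before exposure, throughout the 1.5-hour exposure, and for 24 hours afterward. Stain parental cells for EGFR too. A fall with cetuximab alone is specific, whereas a fall with both antibodies suggests a nonspecific antibody effect.

If inhibition plateaus near the yield of an irrelevantly targeted virus, try unblocked minus blocked within each line. That gives blockable yield, which need not be proportional to entry. She should spend the wells on competition.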